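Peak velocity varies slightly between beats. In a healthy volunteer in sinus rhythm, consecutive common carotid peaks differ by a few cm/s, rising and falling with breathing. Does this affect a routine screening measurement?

No, this is normal and won't affect a routine screen. Breathing slightly changes stroke volume and beat timing, and a few cm/s on a typical common carotid peak of 60 to 100 cm/s is less than the error from a small change in Doppler angle.

Let the volunteer rest for five minutes and breathe quietly, keep the angle at 60 degrees or less, and measure a representative beat from a steady run. If you need a more repeatable figure for research, average about five consecutive beats to cover a whole breath. There is no need for a breath hold, which can itself alter carotid flow.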